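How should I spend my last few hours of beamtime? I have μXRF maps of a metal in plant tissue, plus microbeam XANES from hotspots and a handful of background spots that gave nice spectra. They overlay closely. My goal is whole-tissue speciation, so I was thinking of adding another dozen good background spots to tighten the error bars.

You get a nice microbeam spectrum when there is enough metal under the beam, so picking good background spots tends to pick moderately enriched ones. Another dozen would sample that pool again. The truly dilute tissue might contain most of the metal and favor another ligand, however well your current spectra overlay.

Spend the time on bulk XANES of matched tissue, either kept frozen or left intact under a broad beam. Fresh grinding can let vacuolar acids reach the metal. Compare that spectrum with your hotspots using the same standards and calibration, and see whether a combination of your spot spectra can reproduce it. If it can't, you may have missed a pool or changed the sample during preparation. There isn't much evidence on how often this happens, so your own comparison is the test.

Afterward, find your spots on the thickness-corrected intensity histogram to see how dilute they really were. Take your whole-tissue numbers from the bulk fit. If you can't get one, limit your claims to the locations and loadings you measured.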